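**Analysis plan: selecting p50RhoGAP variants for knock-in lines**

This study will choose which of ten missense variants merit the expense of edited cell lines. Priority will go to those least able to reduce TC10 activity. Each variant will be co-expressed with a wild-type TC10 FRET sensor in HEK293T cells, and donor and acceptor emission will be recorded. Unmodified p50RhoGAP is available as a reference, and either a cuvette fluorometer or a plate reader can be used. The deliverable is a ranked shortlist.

**Basis of the ranking.** All ranking data will come from attached, unstarved cells. In HEK293T, the overexpressed sensor reports nearly full activity in fixed monolayers, whereas cells that have been serum-starved, trypsinized and chilled for a cuvette report baseline activity. In such suspensions, neither a functional GAP nor a defective one could lower the signal. Every variant would appear inactive, and the shortlist would reflect noise.

**Sample preparation.**

1. Cells will be grown on poly-L-lysine-coated plates.
2. Each plate will carry sensor alone, sensor with unmodified p50RhoGAP, and sensor with the variants.
3. Cultures will remain in serum until 48 hours after transfection, when they will be fixed in the wells for 15 minutes with 1.0% formaldehyde in phosphate-buffered saline (PBS).
4. Wells will be washed twice with PBS and measured immediately in the plate reader.

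**Calculation.** For each well, R will be acceptor emission divided by donor emission. The effect of a construct will be the mean R for sensor alone minus the mean R with that construct, taken from the same plate. A larger positive value indicates a greater reduction in TC10 signal.

**Positive control.** Unmodified p50RhoGAP lowers the TC10 signal under these conditions, and its effect will be examined first. A variant's failure to lower R is informative when the reference protein has lowered it in identically treated wells.

**Interpretation and selection.** Co-expression measures a construct's overall effect in cells and does not prove direct action on TC10. Results will accordingly be reported as retained or reduced ability to lower the sensor signal. Variants will be ordered by their effect relative to the reference, and those with the weakest effects in the fixed monolayers will go forward to editing.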